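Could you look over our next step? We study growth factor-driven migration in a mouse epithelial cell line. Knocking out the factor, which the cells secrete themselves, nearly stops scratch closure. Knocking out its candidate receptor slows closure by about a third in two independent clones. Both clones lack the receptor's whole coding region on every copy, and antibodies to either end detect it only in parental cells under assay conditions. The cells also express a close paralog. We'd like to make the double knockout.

An intermediate phenotype arises when some signal still gets through, either by another route or through protein that the edited gene continues to make. The latter happens with lesions that merely reduce transcription or leave an isoform intact, and it calls for a true null before any work on a second gene. Your clones have no coding sequence left and no detectable protein under the conditions you score, so that concern does not apply. Their agreement also makes a clonal quirk unlikely. Go ahead with the double.

1. Delete the paralog in both receptor clones and in parental cells, and confirm loss of its protein.
2. Assay parental cells, both single knockouts, the doubles and the factor knockout together at matched confluence. Control for proliferation, which also closes scratches.
3. Restore each receptor separately in the doubles to check rescue.

If the doubles resemble the factor knockout and ignore added factor, that supports the two receptors sharing the job. If they still respond, look for a further receptor.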